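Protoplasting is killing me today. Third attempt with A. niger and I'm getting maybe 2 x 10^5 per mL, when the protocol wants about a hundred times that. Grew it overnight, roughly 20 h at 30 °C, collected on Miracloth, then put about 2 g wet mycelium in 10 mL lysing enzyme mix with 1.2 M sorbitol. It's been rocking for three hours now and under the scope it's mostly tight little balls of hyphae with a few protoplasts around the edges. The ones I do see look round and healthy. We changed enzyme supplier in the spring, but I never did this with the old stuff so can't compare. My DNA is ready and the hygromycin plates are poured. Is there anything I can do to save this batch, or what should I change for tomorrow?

Those tight balls are almost certainly the trouble, because the enzyme only reaches their surface. Healthy protoplasts mean your osmotic support is fine.

To save today's batch, filter through Miracloth and keep the released protoplasts on ice. Tease the pellets apart and give them 60 to 90 minutes in 20 mL fresh enzyme at 30 °C and 80 rpm. Pool the filtrates, add an equal volume of cold STC, spin at about 1,500 g for 10 minutes, wash and resuspend in 100 µL. You have about two million now, so even with losses, one transformation is worthwhile if DNA is plentiful.

For tomorrow, inoculate rich medium with about 5 x 10^6 fresh conidia per mL and harvest at 11 to 14 hours, while you still have germlings or loose wisps. Growing at 25 °C helps that fit overnight. Rinse with osmotic buffer, use 0.5 to 1 g per 10 mL of freshly dissolved enzyme at pH 5.5 to 5.8, and check every 30 minutes. Your plates will keep in the fridge, in the dark.

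Suspect the new enzyme only if young, loose mycelium also digests poorly. A side tube at double strength will test that, and VinoTaste Pro or Yatalase are good fallbacks. Save a few protoplasts for a nonselective sorbitol plate to check that they regenerate.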